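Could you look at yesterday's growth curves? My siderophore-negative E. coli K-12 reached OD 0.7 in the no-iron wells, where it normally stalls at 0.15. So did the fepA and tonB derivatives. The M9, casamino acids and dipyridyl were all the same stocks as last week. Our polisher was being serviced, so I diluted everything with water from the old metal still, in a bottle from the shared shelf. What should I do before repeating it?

Most likely the still water or the shared bottle added enough iron to overwhelm the dipyridyl. Growth of the tonB mutant fits, because plentiful iron gets in without siderophore transport. Copper or zinc from the still could also tie up the chelator.

Before repeating, get ultrapure water from another lab, or buy some, and use new plasticware. Soak any essential glassware overnight in 1 M HCl and rinse well. Remake anything you diluted yesterday.

Then run one small plate with the parent and tonB strains, washed twice and started at OD 0.01, comparing these conditions:

- Clean water in new plastic should restore the stall at 0.15.
- Yesterday's water will give high growth if the still or bottle is responsible.
- Clean water plus 50 to 100 µM freshly dissolved ferrous sulfate should confirm that iron rescues growth.

Include uninoculated wells of each to catch microbial contamination. For a quicker hint, add ferrozine and ascorbate to the suspect water beside a clean blank. Purple indicates iron, though no colour won't exclude traces.

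If the clean wells also grow, suspect a dipyridyl dilution error or iron carried over with the inoculum. Make fresh dipyridyl, titrate from 100 to 400 µM, and preculture without added iron. If neither water supports growth, yesterday was probably a setup slip, and you can repeat as usual.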